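Dear student,

A plate of clones from a plant's RNA can be dominated by a transcript that is scarce in the plant. Duplicated first exons give two versions of the message, which amplify unequally, probably because their untranslated leaders differ. Change the forward primer and the majority can flip. Whenever templates are copied together, the winner may owe its place to the copying, and it will win again in every replicate.

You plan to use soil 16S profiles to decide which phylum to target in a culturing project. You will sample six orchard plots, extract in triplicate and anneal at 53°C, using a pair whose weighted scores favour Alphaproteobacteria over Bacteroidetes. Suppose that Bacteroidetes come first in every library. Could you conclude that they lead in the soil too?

You would be ranking competitors after amplification, when each count is starting abundance multiplied by an unknown gain. Your phyla are the two transcripts, and your reads are the clones. You do have a prediction that the plant worker lacks, and it invites you to argue that Bacteroidetes won despite a handicap. But it describes database sequences, whereas the contest is among your orchard's lineages. Permissive annealing or worse-matched neighbours might give Bacteroidetes the advantage, and you could spend months culturing the runner-up.

The reason is unsettled, but a phylum predicted to lose reads can actually gain them, so that result wouldn't establish the ranking. Rescore your primers by simple mismatch counts, which may reflect sequencing better than weighted scores do. Then quantify both groups, any other dominant ones and total bacteria by qPCR on the same extracts. Divide each read share by its qPCR share, and look for departures from one in both directions, beyond replicate variation. If the methods disagree about first place, check by shotgun sequencing before you order media.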